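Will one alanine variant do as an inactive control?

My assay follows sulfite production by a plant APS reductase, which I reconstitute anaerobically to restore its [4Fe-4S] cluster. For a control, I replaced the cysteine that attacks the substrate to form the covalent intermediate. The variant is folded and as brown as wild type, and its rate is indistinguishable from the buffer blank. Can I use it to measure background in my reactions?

Yes. Single cysteine variants become doubtful controls when the residue is a cluster ligand and you are counting on its removal to empty the site. Reconstitution may then load the cluster anyway and restore much of the activity, which is why people turn to double and triple substitutions.

You removed the catalytic nucleophile, and supplying iron and sulfide cannot put that back. The brown color is expected because the cluster ligands are intact. Run the variant at the same concentration as wild type, keep your buffer blank, and subtract background as usual.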